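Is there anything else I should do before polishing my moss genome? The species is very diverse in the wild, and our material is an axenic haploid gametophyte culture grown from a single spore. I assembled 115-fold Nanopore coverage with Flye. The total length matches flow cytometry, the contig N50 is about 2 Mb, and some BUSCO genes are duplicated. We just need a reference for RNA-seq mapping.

Most people would check coverage and contamination, then polish, and that is right here. More is needed when a heterozygous individual's two haplotypes assemble separately and leave duplicates and breaks that one purge cannot fix. In that case you would exclude reads from the redundant allelic contigs and assemble again over several rounds. Your single-spore haploid culture contains just one haplotype, however diverse the species is. The duplicated genes are therefore probably true paralogs, and throwing out their reads could delete them. Keep your data, polish and start mapping.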